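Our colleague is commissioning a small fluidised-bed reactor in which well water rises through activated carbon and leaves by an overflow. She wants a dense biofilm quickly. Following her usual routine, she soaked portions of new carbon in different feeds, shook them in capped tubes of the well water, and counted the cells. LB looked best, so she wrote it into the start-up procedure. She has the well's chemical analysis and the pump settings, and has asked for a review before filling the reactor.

Preload with sucrose instead, provided the overflow is discarded and the incoming minerals add up. Multiply each nutrient's concentration by flow and run time, then divide by dry carbon mass. A dose of 24 mg sucrose per gram calls for roughly 1.2 mg nitrogen and 0.26 mg phosphorus. Capped tubes run out of these, which flatters LB. The reactor continually replaces them while sucrose remains adsorbed, so several times more biofilm is possible, peaking near day eight before declining. If supply falls far short, raise the flow or compare both feeds in small flowing beds.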